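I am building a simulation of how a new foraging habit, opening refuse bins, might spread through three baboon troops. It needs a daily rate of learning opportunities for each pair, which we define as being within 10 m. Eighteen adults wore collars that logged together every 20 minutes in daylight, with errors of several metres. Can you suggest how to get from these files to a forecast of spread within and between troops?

Your forecast depends on rare meetings to carry the habit between troops and frequent ones to spread it within them. Reconstructing tracks can reveal the former while erasing the latter, making the habit seem to travel widely but catch on slowly.

Fit a continuous-time movement model for each baboon and estimate simultaneous positions every minute. Treat each 20-minute block with at least one close minute as one opportunity.

Before simulating, plot each pair's reconstructed daily rate against its raw rate, coloured by whether they share a troop. Points below the equality line have lost more than they gained. This is possible despite the lenient scoring, probably because individual fits displace companions by a few metres for many minutes running. For those pairs, examine the fitted separation when the collars recorded them together.

If troop-mates decline, run the forecast with reconstructed rates throughout, then again with raw rates inside troops. Report both, and repeat at 5 and 15 m. Neither is known to be correct, so test recovery on simulated troops sampled at your collar schedule.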